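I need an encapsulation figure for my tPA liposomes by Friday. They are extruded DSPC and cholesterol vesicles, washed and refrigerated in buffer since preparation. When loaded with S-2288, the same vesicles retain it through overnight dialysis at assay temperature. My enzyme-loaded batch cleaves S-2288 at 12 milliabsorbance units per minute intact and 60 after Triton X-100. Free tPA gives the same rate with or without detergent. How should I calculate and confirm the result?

Use the ordinary comparison of intact and lysed activity, which gives 80% for your readings.

That comparison becomes misleading when substrate can reach enzyme in unlysed particles. This can happen in reconstituted, freeze-dried echogenic liposomes, although laboratories report mixed results. For those, you would measure the activity that survives the protein inhibitor PAI-1 and disappears when detergent is added first. Your vesicles, however, hold S-2288 overnight, so it will not cross their membranes appreciably during a short assay. That retention test is the check to repeat if you change the formulation or begin drying it.

For the reported figure, proceed as follows.

1. Mix the suspension gently and divide it into replicate pairs of equal aliquots.
2. Bring one of each pair to 0.5% Triton X-100, and give its partner the same volume of buffer. Leave both for five minutes at room temperature.
3. Confirm that lysis is complete by checking that more detergent or a longer incubation adds no activity. These rigid membranes can resist Triton, so adopt the stronger treatment if needed.
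4. Dilute both samples equally in isotonic buffer containing 1 mg/mL BSA. Carry along empty vesicles as blanks, and keep your free tPA detergent control.
5. Combine 100 µL of sample with 100 µL of 2 mM S-2288, and follow absorbance at 405 nm. Use blank-corrected initial slopes that scale with sample concentration.
6. Calculate **100 × (lysed − intact)/lysed** for each pair, and report the mean and spread.

Your present values give 100 × (60 − 12)/60 = 80%, with no detergent correction needed. Describe this as the enclosed share of active tPA in the washed preparation. The other 20% includes both free and surface-bound enzyme. You do not need an inhibitor experiment for this batch.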